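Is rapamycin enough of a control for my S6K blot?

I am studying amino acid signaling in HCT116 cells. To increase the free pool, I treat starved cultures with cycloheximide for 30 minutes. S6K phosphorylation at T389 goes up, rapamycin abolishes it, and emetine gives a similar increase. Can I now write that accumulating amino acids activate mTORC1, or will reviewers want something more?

You need something more, because both controls would behave the same way under a second explanation. Stopping translation prevents cells from replenishing NPRL2, a component of GATOR1, which suppresses mTORC1 when amino acids are scarce. Its half-life may be as short as about 15 minutes, in which case your treatment removes roughly three quarters of it. Emetine halts its synthesis too, and rapamycin silences mTORC1 whatever activated it.

The most useful experiment leaves the inhibitors out:

1. Incubate the cells without amino acids for 50 minutes. Any serum should be dialyzed.
2. Bring amino acids back to the levels in your usual medium, remembering glutamine. Warm and neutralize the mixture, and do not change serum or glucose.
3. Lyse ten minutes later, together with starved cells given a mock addition, and compare phospho-T389 normalized to total S6K.

If your question requires a translation block, do this as well:

1. Take inhibitor and vehicle samples at 0, 5, 10, 15 and 30 minutes.
2. Assay NPRL2, S6K phosphorylation and intracellular amino acids. Endogenous NPRL2 is difficult to detect, so confirm that the band disappears on depletion, or tag the endogenous gene. Blotting its stable partner NPRL3 would falsely reassure you.
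3. Normalize NPRL2 to loading and regress its natural logarithm on time. Divide −0.693 by the slope to get the half-life.
4. See whether amino acids and phosphorylation increase ahead of any NPRL2 loss. If they do not, describe your result simply as a response to translation inhibition. If they do, other labile inhibitors such as REDD1 remain possible contributors.

Adding MG132 will not settle it. Proteasome inhibition raises NPRL2 but moves it into the nucleous compartment and cuts amino acid recycling.

Amino acids may still explain some of your signal. The rapid turnover is known from tagged, overexpressed NPRL2 in a single line, and its link to activation is correlative, which is why your own cells need checking.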